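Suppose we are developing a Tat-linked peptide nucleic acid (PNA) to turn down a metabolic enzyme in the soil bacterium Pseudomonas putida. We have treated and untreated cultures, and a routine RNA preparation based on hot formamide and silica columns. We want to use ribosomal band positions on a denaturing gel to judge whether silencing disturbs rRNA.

A band's position reflects both the RNA's state in the cell and whatever happens during extraction. Comparing treated with untreated lanes cancels the extraction effect only if it is equal in both.

That assumption can fail. In Salmonella, Tat-PNA exposure combined with hot formamide shifts 23S and 16S substantially, columns notwithstanding, whereas lysozyme lysis leaves them normal. Bound conjugate might explain this, but that is untested, and Pseudomonas may differ.

Since the effect requires a combination, the control must reproduce that combination. Tat alone or another carrier cannot stand in for the whole conjugate.

It follows that we should halve each culture, including one given scrambled Tat-PNA. One half gets formamide, and the other gets five minutes of room-temperature lysozyme (0.5 mg/mL in TE, pH 8.0) followed by RLT buffer. Both go through miRNeasy columns at 60% ethanol. For equal gel loads, we calculate within each method:

D = treated migration distance − untreated migration distance.

The halves share their biology, so any difference in D comes from preparation. If both conjugates give nonzero D only with formamide, we should use lysozyme and infer no antisense damage from the shift.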